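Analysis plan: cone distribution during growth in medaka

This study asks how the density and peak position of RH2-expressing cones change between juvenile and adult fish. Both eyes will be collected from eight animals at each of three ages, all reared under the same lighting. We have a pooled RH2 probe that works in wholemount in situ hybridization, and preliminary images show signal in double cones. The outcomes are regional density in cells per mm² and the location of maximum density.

**Allocation.** One oriented eye per animal will be hybridized to identify the expressing cells. Its partner will be fixed without hybridization and will provide the densities. Direct counts of label could mistake processing damage for developmental change, since hybridization seems to remove photoreceptors unevenly.

**Identity.** At each age, we will score positive members per intact double cone in all regions, using paired fluorescence and brightfield images.

**Density.** We will count pairs in the unhybridized retina by optical fractionator at approximately 200 systematic random sites, targeting a coefficient of error below 0.1. Pair density is count divided by frame area. It equals RH2 density if one member consistently labels, and will be doubled if both do. Peaks will be read after Gaussian smoothing at the grid spacing.

**Quality control.** Support for the loss comes from little comparative work, so we will report regional ratios of labelled to morphological density at each age, noting that shrinkage can conceal a deficit.

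**Contingency.** Should RH2 occupy only some identical-looking cones, we will map the label across several animals and present those densities as likely underestimates.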